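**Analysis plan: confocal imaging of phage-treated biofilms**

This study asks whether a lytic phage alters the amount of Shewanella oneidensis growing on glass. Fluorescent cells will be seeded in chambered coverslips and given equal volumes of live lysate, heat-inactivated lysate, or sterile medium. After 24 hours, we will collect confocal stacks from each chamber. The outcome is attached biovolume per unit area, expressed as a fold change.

Biovolume comes from summing fluorescent voxels, so it counts attached cells whatever prompted them to settle. Heated lysate can itself promote biofilm, and using it as the reference would then understate stimulation and overstate clearance.

Within each independent experiment, we will divide mean background-corrected biovolume in live-lysate chambers by that in medium chambers. Heated lysate will be analyzed as another treatment over the same denominator. Because reports on its effect disagree, we will examine whether its fold change stays near one before describing it as neutral.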